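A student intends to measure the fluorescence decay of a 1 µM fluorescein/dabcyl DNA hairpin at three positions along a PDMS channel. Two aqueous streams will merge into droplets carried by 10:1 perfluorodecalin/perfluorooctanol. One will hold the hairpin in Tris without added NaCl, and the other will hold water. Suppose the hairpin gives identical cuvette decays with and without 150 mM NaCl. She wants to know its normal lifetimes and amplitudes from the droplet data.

**1. Do her cuvette readings justify leaving out NaCl?**

They do not. This hairpin is indifferent to that salt change in a cuvette, yet in perfluorodecalin/perfluorooctanol droplets its decay is distorted at low salt. She would be reporting an effect of the droplet format as a property of the molecule, and further cuvette readings would never reveal the mistake.

**2. What should she dissolve the hairpin in?**

She should use 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, keeping the DNA at 1 µM. The NaCl is the important change, because at 150 mM it removes the distortion. Her droplet decays will then match the cuvette decay, and an equilibrated sample will read the same at all three positions.

**3. Can the second stream remain water?**

No, because it would dilute the salt as each droplet forms. With equal flows, only half the intended concentration would remain. She should replace the water with the same buffer and run both inlets at 150 mM NaCl.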